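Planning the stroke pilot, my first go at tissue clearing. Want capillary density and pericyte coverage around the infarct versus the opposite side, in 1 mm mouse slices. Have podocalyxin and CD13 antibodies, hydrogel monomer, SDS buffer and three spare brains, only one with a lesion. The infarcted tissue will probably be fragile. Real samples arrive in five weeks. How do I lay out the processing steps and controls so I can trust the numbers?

Work out the method on the two healthy brains, saving the lesioned one for a rehearsal. The main risk is SDS stripping CD13, which would mimic pericyte loss.

1. Week 1: Fix overnight in 4% PFA, slice, and confirm both antibodies on thin, uncleared sections. Keep some from the lesioned brain as your benchmark.
2. Weeks 1 to 2: Soak slices overnight in cold 4% acrylamide with 0.25% VA-044, degas, and polymerize for three hours at 37°C. Compare one, two and three days in 200 mM SDS at 37°C, then wash for two days. Don't wait for transparency, since labeling can get shallower by day three, probably from epitope damage. This varies between labs and 1 mm may need longer, so check each antibody's depth profile.
3. Weeks 2 to 3: Stain for at least four days each with primaries (start at 1:100) and secondaries, putting CD13 in far red. Include no-primary controls, index match, and choose the shortest clearing that gives bright, even signal with depth.
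4. Weeks 3 to 5: Rehearse on lesioned slices, supported in agarose for cutting and on mesh afterward. Keep hemispheres together and photograph before and after, since infarcts may swell differently.
5. Measure vessel length per volume, corrected for swelling, and the fraction of vessel surface covered by CD13. Use fixed distances from the infarct edge, mirrored contralateral regions and matched depths, with mouse as your n.

Count only vessel-hugging CD13, because macrophages also express it. If slices tear, add 1% PFA to the monomer and recheck labeling. If CD13 fails, try PDGFRβ or uncleared 100 µm sections.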